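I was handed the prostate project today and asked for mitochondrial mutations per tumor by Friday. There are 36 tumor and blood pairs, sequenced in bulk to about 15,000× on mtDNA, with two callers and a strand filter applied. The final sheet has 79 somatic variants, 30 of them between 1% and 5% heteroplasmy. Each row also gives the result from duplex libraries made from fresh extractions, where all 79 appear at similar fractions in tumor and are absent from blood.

My only real decision is whether those 30 low calls belong in the count. With ordinary libraries alone, I couldn't assume so. Systematic errors can reach a few percent and get through caller agreement, strand checks and the matched normal at any depth. They tend to show up as a crowd of calls near 1% with too much T>G. In that position I'd use 5% until the spectrum gave me a reason to go lower.

Here, though, every variant turned up again in the duplex data. Those libraries came from separate extractions, and duplex consensus requires the change on both strands of the same original molecule. That is much stronger than merely having forward and reverse reads. An error from the first library preparation or sequencing run wouldn't reappear that way at the same fraction. Cutting at 5% would just throw away 30 confirmed mutations.

I'll keep all 79 and tabulate them by patient. The mean is 79/36, or about 2.2 per tumor. My summary will state the 1% cutoff and the duplex confirmation.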